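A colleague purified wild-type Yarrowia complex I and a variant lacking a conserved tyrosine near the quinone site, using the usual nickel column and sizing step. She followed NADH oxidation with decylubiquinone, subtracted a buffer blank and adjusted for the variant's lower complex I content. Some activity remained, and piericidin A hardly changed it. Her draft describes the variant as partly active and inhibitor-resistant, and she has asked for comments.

Accepting this result could label a dead enzyme as working and resistant. The alternative dehydrogenase NDH2 sometimes co-purifies through both steps, and its NADH oxidation is untouched by piericidin. The content adjustment would then enlarge the false signal.

She should repeat the assay using deamino-NADH, which NDH2 essentially leaves alone, with and without piericidin. A rate that stays level with inhibited wild type in both conditions is background and should not be normalized. Resistance deserves consideration only if the inhibited deamino-NADH rate clearly exceeds that level, and it then needs confirmation by titration.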